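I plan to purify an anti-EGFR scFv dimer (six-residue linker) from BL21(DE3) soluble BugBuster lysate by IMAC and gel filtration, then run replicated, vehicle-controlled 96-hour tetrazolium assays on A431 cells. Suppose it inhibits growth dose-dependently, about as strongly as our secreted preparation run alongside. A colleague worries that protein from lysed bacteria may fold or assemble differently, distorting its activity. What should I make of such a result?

Let's draw what this molecule needs in order to work. Each variable domain must fold, normally with an internal disulfide, and the six-residue linker forces chains to pair with one another. The bacterial cytoplasm is reducing, so lysate could contain incompletely oxidised protein or a different mix of oligomers, which makes your colleague's question reasonable.

Now we follow the purification. Taking the soluble fraction discards inclusion bodies, disulfides can form on exposure to air, and collecting the dimer peak removes most aggregates and other oligomers. Some inactive dimer could remain, but if it made up half the preparation, we would expect roughly a twofold shift in the dose curve. We see similar potency beside the secreted material. Hiding a large folding defect would require something else, such as more potent higher oligomers, to compensate almost exactly, which is unlikely after gel filtration.

We can also ask whether something from the lysate mimics inhibition. BugBuster detergent can harm cells, but column washing and gel filtration should reduce it greatly. Endotoxin may persist, but it is not expected to suppress A431 growth strongly. Either would also have to reproduce the secreted preparation's dose response by coincidence.

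We should therefore take the result at face value: the lysate-derived dimer inhibits A431 growth about as well as the secreted one, with no sign that extraction meaningfully distorts its activity. This does not prove that every molecule is structurally identical, but it supports using the lysate route for this work.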